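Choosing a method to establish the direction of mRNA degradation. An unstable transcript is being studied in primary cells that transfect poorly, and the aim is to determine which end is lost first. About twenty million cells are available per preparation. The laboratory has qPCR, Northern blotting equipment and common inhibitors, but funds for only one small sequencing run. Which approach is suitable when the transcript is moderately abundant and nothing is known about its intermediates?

I would use a transcription shutoff with RNase H Northern blots, which needs no transfection. Split the cells across five time points, such as 0, 15, 30, 60 and 120 minutes in 5 µg/ml actinomycin D. Cleave 5 to 10 µg RNA with a central oligonucleotide, pooling preparations if necessary, and probe each half. Include oligo(dT) digests to distinguish deadenylation from shortening of the body.

Look hardest near one half-life, sampling earlier if needed, since intermediates may be enriched while signal remains adequate. Run uncleaved RNA there too: shortened species detected only by the 3′ probe suggest 5′ decay.

Both halves may still vanish together because exonucleases are fast. In that case:

- Test for decapped RNA by digestion with XRN1 in vitro followed by qPCR, which also suits low yields.
- Spend the sequencing run on pooled, ligation-based 5′ and 3′ RACE. Trimmed 5′ ends suggest 5′ decay, trimmed 3′ ends suggest 3′ decay, and ends meeting at one site suggest internal cleavage.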